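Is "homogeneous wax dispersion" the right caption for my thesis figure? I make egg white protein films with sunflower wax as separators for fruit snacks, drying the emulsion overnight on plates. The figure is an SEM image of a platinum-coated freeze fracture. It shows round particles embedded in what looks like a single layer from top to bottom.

An SEM image of a coated fracture chiefly maps texture, so neighboring wax and protein can resemble one layer. Your film could still have wax concentrated on both faces, even the one touching the plate.

To find out, tint the wax with Sudan III and repeat your casting. Compare sections with wax-free ones using differential interference contrast around 200×, watching for colored borders, and inspect top and bottom by SEM. Until then, use this caption: "Globules are visible and no layers were resolved, but either surface may be enriched in wax."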